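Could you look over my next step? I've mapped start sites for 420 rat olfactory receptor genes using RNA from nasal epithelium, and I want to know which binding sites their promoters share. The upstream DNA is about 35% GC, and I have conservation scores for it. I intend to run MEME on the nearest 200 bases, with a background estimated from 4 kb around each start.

Add an otherwise identical run using all rat promoters as the background, then pool both candidate lists. Your AT-rich local model can make real homeodomain sites look like chance, while the general model may miss different motifs.

Deal with composition afterwards. Test enrichment against dinucleotide-preserving shuffles, proximal excess against an equal adjacent upstream window, and conservation against other promoter bases, correcting for motif number. Prioritize candidates passing all three, and plot positions before rejecting any. Neither background is proven best, so check that established sites reappear.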